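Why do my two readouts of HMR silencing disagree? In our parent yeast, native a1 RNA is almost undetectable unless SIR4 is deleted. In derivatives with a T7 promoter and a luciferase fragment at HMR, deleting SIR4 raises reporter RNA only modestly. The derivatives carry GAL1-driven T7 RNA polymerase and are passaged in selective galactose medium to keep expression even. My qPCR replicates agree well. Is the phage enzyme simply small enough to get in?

The passaging in galactose is what stands out. Your promoter has faced abundant polymerase for generations, and silenced chromatin that initially holds it off becomes leaky over time. Expect only a few-fold repression under those conditions, even where early repression exceeds a hundredfold. Brief openings during replication might explain this, but that is unproven.

Revive frozen stocks without galactose and start three cultures per strain in selective 2% raffinose. Dilute to OD600 0.15, let them reach 0.7, and remove an uninduced portion. Add galactose to 2% and take cells 0.5, 1, 2, 4 and 8 hours later, topping up with warm galactose medium to hold the density steady.

Using random-primed cDNA, compute (luciferase/control in sir4∆)/(luciferase/control in SIR+) for every harvest. Two hours is the likely comparison point, but verify that the mutant signal is high and the wild type is still close to its starting level. Blot for polymerase to rule out unequal induction, include polymerase-free controls for background, and give the induction time alongside any ratio.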